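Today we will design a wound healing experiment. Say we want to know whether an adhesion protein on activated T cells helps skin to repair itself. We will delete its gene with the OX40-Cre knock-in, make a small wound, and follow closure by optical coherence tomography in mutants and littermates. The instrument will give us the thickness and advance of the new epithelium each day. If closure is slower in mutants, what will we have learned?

We will have learned that the mutants heal slowly, but the scanner cannot tell us whose defect that is. This driver recombines a Rosa26 reporter in the epidermis and hair follicles of perfectly healthy mice. Those are the very tissues that resurface a wound, and my suspicion would be that our gene has gone from them too.

How badly can that mislead you? Delete IKK2 with this driver and skin lesions appear at about five to six weeks, with activated T cells piling up in the draining nodes. It looks just like a T cell disease, yet deletion outside T cells drives it. Lymphocytes only speed it along. My money is on the keratinocytes as the cause.

So before we wound anything, we take healthy Cre-positive mice and Cre-negative littermates, and we sort keratinocytes, T cells and B cells. In each population, we measure the deleted and intact alleles by quantitative PCR. If B cells or the Cre-negative mice show deletion, we look into a germline event. If only keratinocytes and T cells show it, our intact mice cannot separate the two contributions.

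You might hope for a shortcut. An ear punch contains epidermis, so a deleted band there does not prove germline deletion, and you should not discard the mouse for it. OX40 staining can be negative in recombined skin. Passing Cre through the mother is a sensible precaution for the germline, but the epidermis still recombines.

Now suppose the keratinocytes have lost our gene. My first try would be to put mutant marrow into irradiated Cre-negative hosts. We would give other hosts control marrow, and give wild-type marrow to mutants. After reconstitution, we ask whether slow closure follows donor or host. If it follows the donor, we can say marrow-derived cells, which is still broader than T cells.

We therefore book the sorter before the scanner, and we use intact mice if the skin's non-T cells prove unrecombined.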